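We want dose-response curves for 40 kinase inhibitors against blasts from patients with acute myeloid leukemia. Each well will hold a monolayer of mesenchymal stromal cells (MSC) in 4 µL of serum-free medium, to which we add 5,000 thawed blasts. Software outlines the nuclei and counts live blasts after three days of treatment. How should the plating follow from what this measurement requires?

Most people would suspend the blasts in fresh medium and trust normalization to handle counting errors. Consider how the counts arise:

Measured survival = true survival × (fraction detected in the treated well / fraction detected in vehicle wells).

Detection cancels only if it is equal across wells. Blasts added in fresh medium can detach the MSC, producing mixed clumps that software cannot segment. Detection then varies unpredictably and distorts the curves, so the remedy must come at plating.

MSC-conditioned medium reduces detachment, for unknown reasons, without evidently changing drug responses. Rinse separate, 70% confluent MSC dishes with PBS and incubate them in serum-free screening medium for three days. Centrifuge this medium and immediately suspend the blasts in the undiluted supernatant.

Adding volume v to existing volume V gives a conditioned fraction of v/(V + v). One third requires v = V/2, so gently add 2 µL at 2,500 blasts/µL. Dose 24 hours later.

Evidence is limited, so compare both media on several samples, and repeat any strongly detached screen.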